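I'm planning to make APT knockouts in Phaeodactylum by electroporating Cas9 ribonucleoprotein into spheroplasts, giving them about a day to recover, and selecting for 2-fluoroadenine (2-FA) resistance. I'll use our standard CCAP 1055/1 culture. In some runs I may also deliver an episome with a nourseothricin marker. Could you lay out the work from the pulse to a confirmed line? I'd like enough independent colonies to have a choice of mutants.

Select on half-salt L1 agar containing both 10 µM 2-FA and 5 µg/ml adenine. The adenine is the detail that matters most, since without it you should expect almost all of your resistant colonies to be lost. Good editing then looks like a failed electroporation.

People tend to omit it because APT knockouts lack the enzyme that salvages adenine, and because that dose nearly stops wild-type growth. Those facts are true, but they are a poor guide to selecting freshly edited cells.

1. Electroporate your samples, including one without guide RNA as a control.
2. Move the spheroplasts into 10 ml of L1 with no selection, and leave them for 16 to 24 hours.
3. Spread them on the plates containing 2-FA and adenine.
4. In runs with the episome, put a portion on separate plates with 100 µg/ml nourseothricin and no 2-FA. Lower the adenine to 1 µg/ml on these. Cells with intact APT are inhibited by the higher dose but little affected by this one.
5. Keep all plates at 18 °C under 16 hours of light per day, and expect colonies in roughly two weeks.
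6. Pick colonies and examine both copies of APT by allele-specific PCR and sequencing. If a copy gives nothing readable, record it as unconfirmed and favour other clones.

The guide-free plates should remain clear. Growth there, or unedited colonies on the experimental plates, should send you to the 2-FA batch and the plating density. If nothing grows anywhere, examine delivery and cell viability.

Continue to maintain your wild-type stock in ordinary medium without adenine. For the knockouts, prepare the supplemented plates before electroporation day, and keep the lines in which sequencing shows that both alleles are disrupted.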